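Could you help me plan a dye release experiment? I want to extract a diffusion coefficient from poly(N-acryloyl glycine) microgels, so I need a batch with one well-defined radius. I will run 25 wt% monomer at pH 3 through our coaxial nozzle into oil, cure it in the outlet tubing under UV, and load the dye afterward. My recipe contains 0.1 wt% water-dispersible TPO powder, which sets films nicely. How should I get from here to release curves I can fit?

Cut the powder to 0.001 wt% before making the batch. It is mostly surfactant, so your film loading can lower interfacial tension enough to turn dripping into jetting. Since diffusion time scales with radius squared, the resulting size spread would distort your fit.

Disperse 10 mg of powder in 10 g of water and use 10 mg of that per gram of aqueous phase. Secure the cure by keeping 25 wt% monomer and allowing about 20 minutes under UV. Lamps differ, so confirm conversion by FTIR. Load the dye once the diameter coefficient of variation is below 10%.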